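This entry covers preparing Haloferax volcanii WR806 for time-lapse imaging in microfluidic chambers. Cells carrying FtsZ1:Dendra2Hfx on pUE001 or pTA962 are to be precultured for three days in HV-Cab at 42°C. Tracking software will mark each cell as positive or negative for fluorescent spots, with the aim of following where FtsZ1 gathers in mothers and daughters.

1. Choose pUE001 and leave tryptophan out of every medium, including precultures. With pTA962 held in 0.25 mM tryptophan, roughly half the cells still carry foci after 18 hours of regrowth, and the tracker would follow them.
2. Add 0.45 mM uracil and 0.16 mM thymidine. The cells need both, while the plasmid's trpA covers their tryptophan requirement.
3. Regrow in fresh medium for 12 to 18 hours before recording. Even uninduced stationary cells mostly contain spots, but these clear within 12 hours.
4. Lock the exposure so that weak spots register and strong ones do not saturate, using supplemented plasmid-free cells for background. Sensitivity matters because only faint rings remain at 18 hours.
5. Export spot count, area and intensity with each positive call. Stationary cultures of both kinds are positive about equally often, which hides the difference between several small pUE001 spots and one large pTA962 focus around ten times brighter.
6. Give midcell rings their own class, since they are normal division structures, and start all lineages from the regrown pUE001 cells.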